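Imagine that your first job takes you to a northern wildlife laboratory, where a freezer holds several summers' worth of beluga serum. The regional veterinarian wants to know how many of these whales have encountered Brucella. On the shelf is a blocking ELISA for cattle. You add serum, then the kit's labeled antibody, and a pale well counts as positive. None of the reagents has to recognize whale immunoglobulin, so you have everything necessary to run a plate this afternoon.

But what does a pale well tell you? Only that something got in the labeled antibody's way. Concentrated serum can probably do that through nonspecific or cross-reactive binding. With the INgezim kit, expect around one unexposed dolphin in five to look positive at 1:5, and some even at 1:10. By 1:40, you start missing infections. So we use 1:20 for dolphins, on slender evidence, and for belugas you must find the dilution afresh.

Begin with whales whose status you know. Your positives need culture confirmation. Your negatives, and you want dozens, should live under human care, with no wild contact, no suggestive history and negative earlier tests. That freezer of wild samples tells you nothing about specificity.

Now run both groups in paired wells at 1:5, 1:10, 1:20 and 1:40. Divide each sample's optical density by the negative control's, subtract that from one, and multiply by 100. Plot these inhibitions against the cut-off. Which dilutions clear every negative? Among those, pick the one finding the most positives. Then try it on independent sera if you can, and report confidence intervals.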